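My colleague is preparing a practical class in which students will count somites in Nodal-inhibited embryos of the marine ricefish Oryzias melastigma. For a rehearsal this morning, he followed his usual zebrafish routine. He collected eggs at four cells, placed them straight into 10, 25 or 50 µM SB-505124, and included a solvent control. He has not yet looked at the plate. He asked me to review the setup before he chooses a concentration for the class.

The control is appropriate, but the design tests only one starting stage. In the related Japanese medaka, exposure before the blastula stage reportedly makes embryos disintegrate. Waiting for blastulae and using only 7.5 µM gives intact embryos with missing somites, severe nervous system defects and often cyclopia. If his species behaves similarly, he could lose all three groups and wrongly reject the compound.

That sensitivity is thinly documented even in Japanese medaka, so he should test it in his fish. I recommend repeating the rehearsal with cleavage, early blastula and late blastula starts, each identified under the microscope. At each stage he could use solvent alone and 3.75, 7.5 and 15 µM, leaving the drug in. Starting at gastrulation would be too late to prevent Nodal from acting.

He should first count how many embryos remain whole, then score defects among those from late segmentation onward. The class should use a stage with good survival and the lowest concentration that reliably removes somites.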